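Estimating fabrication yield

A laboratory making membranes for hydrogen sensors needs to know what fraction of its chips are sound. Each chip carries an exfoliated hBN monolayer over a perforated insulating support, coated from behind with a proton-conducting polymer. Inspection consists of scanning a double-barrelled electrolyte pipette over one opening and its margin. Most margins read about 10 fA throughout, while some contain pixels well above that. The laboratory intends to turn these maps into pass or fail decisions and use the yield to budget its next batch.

The natural rule is to fail any chip that passes current over solid support. That rule can reject intact devices. Where a monolayer wrinkles, it lifts off the support and encloses a narrow tunnel. Protons that cross the crystal there can reach the polymer if the tunnel opens into a hole. The deciding question is therefore whether the activity lies on a wrinkle that leads to an opening.

Begin by verifying the local layer count, since a monolayer conducts readily and four layers should give nothing detectable. Next, acquire atomic force microscopy height and adhesion images of the finished chip. Earlier images will miss wrinkles formed during coating. Search for ridges a few nanometres tall and tens of nanometres across, and extend the field to adjacent openings. A streak that seems isolated in the current map may drain into a hole that was never scanned.

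Reduce each trace to its settled value, such as the mean of the final 100 ms of a 500 ms dwell. Use the current between the barrels to verify comparable wetting at active and inactive points. Bare polymer should give much larger signals, and thick hBN none.

Now superimpose current and morphology, allowing for lines broadened to the meniscus width. Define the background from flat supported crystal distant from ridges and rims. Plot separate histograms of log current for that class, for supported wrinkles, and for wrinkled, rim and featureless regions over holes. Wrinkles and strained rims can ease proton crossing, so hotspots there are also insufficient grounds for rejection.

Do not fail a chip merely for activity that follows a ridge to a hole. Examine unconnected activity for leakage or damage, and calculate yield as chips passing this review divided by chips inspected.

Observations of such channels remain sparse. Trapped water is the inferred conductor, and neither range nor typical current is established, so no cutoff in distance or current can replace the tracing.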